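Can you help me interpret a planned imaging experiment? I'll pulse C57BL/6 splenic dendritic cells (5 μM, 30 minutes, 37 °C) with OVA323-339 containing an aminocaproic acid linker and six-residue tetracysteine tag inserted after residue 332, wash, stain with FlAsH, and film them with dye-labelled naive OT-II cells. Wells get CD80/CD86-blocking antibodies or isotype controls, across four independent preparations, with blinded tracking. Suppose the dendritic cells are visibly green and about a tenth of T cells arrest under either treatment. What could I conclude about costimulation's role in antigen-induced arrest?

Let's suppose we conclude that arrest is independent of costimulation, and we are wrong despite green cells and well-behaved isotype controls. What did we never check? We never established that the T cells recognised any antigen.

So we write out the peptide, ISQAVHAAHAEINEAGR. OT-II recognises the register spanning roughly residues 329 to 337, AAHAEINEA, in I-Ab. A tag on either end could hang outside the open class II groove and might only shift potency. Ours goes between alanine 332 and glutamate 333, in the middle of that core. A linker plus six residues separates key receptor contacts and disrupts their spacing relative to the anchors. Even if the peptide binds in another register, it will not display the same surface, and trimming cannot rejoin the two halves. Loss of recognition is therefore very likely.

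Does the green signal reassure us? FlAsH reports the tag wherever it sits, including peptide in endosomes, and it also stains endogenous cysteine-rich proteins. We could easily have bright dendritic cells with no recognisable peptide-MHC.

Then we look at the tenth of T cells that arrest. Naive cells pause on dendritic cells and culture surfaces without antigen, and that could plausibly account for the whole figure, depending on our arrest threshold. With an effective 5 μM pulse and ample contact, we would expect considerably more. Blocking CD80/CD86 would leave this background much as it is.

We could therefore conclude nothing about costimulation in antigen-induced arrest, because the likeliest reading is background arrest in both arms after destroying the epitope. We should move the linker and tag to a terminus, then compare that construct with the current one, native peptide and unpulsed cells, all FlAsH-stained, measuring arrest and CD69 induction. Once a tagged peptide drives arrest clearly above the unpulsed level, the blockade comparison becomes meaningful.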